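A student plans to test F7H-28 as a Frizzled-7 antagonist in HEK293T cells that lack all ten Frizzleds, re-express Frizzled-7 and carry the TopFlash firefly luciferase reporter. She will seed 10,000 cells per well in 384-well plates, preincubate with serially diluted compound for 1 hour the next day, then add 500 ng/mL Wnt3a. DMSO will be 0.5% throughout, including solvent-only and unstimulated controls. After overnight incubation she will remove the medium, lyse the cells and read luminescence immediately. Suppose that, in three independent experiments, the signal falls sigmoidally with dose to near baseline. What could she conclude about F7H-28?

TopFlash reports Wnt signalling indirectly. Wnt3a acts through Frizzled-7 to stabilise β-catenin, which drives production of firefly luciferase, and that enzyme must then make light. Interference at any of these steps lowers the signal.

She could therefore conclude only that F7H-28 reproducibly reduces reporter output. Could it be inhibiting luciferase itself? This is fairly common among drug-like compounds, and it would give the same sigmoidal fall in all three experiments. Removing the medium does not exclude it, because compound retained in the cells enters the lysate. Her solvent and unstimulated controls contain no compound, so they cannot reveal it, and restricting the cells to Frizzled-7 does not establish where the compound acts.

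She should run the same dilutions on cells expressing firefly luciferase constitutively, check viability, and add compound directly to luciferase-containing lysate. Dimming of that lysate at comparable concentrations would point to enzyme inhibition. If those checks are clean, reduced Wnt3a-induced β-catenin accumulation, with no effect on signalling triggered downstream by CHIR99021, would support action at or near the receptor.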